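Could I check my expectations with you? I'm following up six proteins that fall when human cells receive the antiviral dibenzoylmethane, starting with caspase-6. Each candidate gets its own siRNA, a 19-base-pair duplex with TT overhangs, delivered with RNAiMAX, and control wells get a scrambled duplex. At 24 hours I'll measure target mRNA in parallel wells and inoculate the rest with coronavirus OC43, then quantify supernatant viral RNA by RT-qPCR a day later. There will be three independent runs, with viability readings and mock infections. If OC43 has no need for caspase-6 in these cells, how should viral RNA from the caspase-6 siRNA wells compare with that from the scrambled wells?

If OC43 does not depend on caspase-6, removing the protein should leave entry, replication and release essentially unchanged. Both sets of wells receive the same lipid and a similar duplex, so the general burden of transfection should cancel. Any difference would have to come from something particular to the caspase-6 sequence.

Knockdown efficiency is one candidate. Messenger RNA can fall substantially by 24 hours while existing procaspase-6 persists into the infection. However, if the protein is dispensable, removing 20% or 90% gives the same viral yield. Incomplete depletion could hide a real requirement, but it cannot create one.

The duplex might also stimulate innate immunity and suppress the virus. A 19-base-pair duplex with TT overhangs is too short to activate PKR or MDA5 efficiently and, when chemically synthesised, lacks the blunt triphosphate end that RIG-I favours. Sequence-dependent sensing through TLR7 or TLR8 mainly concerns immune cells, so a substantial effect is unlikely in the usual OC43 host lines.

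Seed-mediated silencing of other transcripts is more credible, because a scrambled duplex does not share those targets. Such repression is usually modest, and it would have to affect something that limits viral yield without noticeably reducing viability. That happens often enough to make a hit from one siRNA provisional, but nothing here predicts it for this sequence or indicates its direction.

Viral RNA in the caspase-6 siRNA wells should therefore be about the same as in the scrambled wells, with a ratio near one within run-to-run variation, despite clearly reduced caspase-6 mRNA. An immunoblot showing protein loss during infection would make that negative result informative. A reproducible drop would call for a second, independent siRNA or rescue with siRNA-resistant caspase-6 before being attributed to the protein.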